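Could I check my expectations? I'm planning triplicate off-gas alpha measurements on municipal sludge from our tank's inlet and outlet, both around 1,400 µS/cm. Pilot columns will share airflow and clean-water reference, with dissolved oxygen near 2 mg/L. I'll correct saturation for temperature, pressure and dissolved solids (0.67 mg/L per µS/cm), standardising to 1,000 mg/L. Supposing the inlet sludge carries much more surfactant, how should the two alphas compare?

The 0.67 catches my eye, since the conductivity conversion depends on which ions are present and could be anywhere from about 0.55 to 0.9. At 1,400 µS/cm you're assuming about 940 mg/L, when it might really be 770 to 1,260. How far could that move alpha? Oxygen saturation would shift by only roughly 0.2%, and with dissolved oxygen near 2 mg/L the driving force is large enough that this barely grows. Standardising to 1,000 mg/L is a little more sensitive, perhaps 2 to 3% at the extremes. But both samples come from one tank at the same conductivity, so they'd move almost together. That can't upset your comparison, and I'd keep 0.67.

So yes, the inlet alpha should be clearly lower than the outlet alpha. Surfactant gathers on the bubbles, stiffens their surfaces and slows liquid-side oxygen transfer, which outweighs any area gained from smaller bubbles. As a rough guide for fine bubbles, I'd expect 0.3 to 0.5 at the inlet and 0.6 to 0.8 at the outlet, a gap your triplicates should resolve.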